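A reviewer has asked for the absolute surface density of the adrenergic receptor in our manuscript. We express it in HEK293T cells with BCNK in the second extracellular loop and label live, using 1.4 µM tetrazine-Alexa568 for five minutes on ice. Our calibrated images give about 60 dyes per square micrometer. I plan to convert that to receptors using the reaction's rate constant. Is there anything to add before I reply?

Replace that calculation with a measurement, because you may have nearer 300 receptors per square micrometer. Unlike in solution, labeling on cells nearly stalls after a two-minute spurt, at roughly 20%. Increasing dose, duration or temperature gains little, and higher doses can stress cells.

Repeat with cytoplasmic eGFP attached. Calibrate brightness per molecule, B, for eGFP and BCNK-reacted dye by fluorescence correlation spectroscopy at matching settings. Over identical membrane pixels, take N = mean counts / (dwell time × B). Divide your 60 by the efficiency, 0.8 × N(dye) / N(eGFP), where 0.8 covers dark eGFP. Other groups' yields are inconsistent, so establish yours before replying.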